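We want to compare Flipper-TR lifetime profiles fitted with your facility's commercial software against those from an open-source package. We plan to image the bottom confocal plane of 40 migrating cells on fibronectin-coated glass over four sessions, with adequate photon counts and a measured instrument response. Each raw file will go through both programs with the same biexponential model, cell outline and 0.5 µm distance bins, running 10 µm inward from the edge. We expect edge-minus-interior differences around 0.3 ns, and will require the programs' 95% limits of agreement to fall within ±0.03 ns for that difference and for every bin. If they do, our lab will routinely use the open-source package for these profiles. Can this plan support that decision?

The quantity I am judging is the difference between two programs fitting identical photons in identical bins. Disagreement should therefore come from the software, including its handling of background, instrument response and fit weighting.

Could both agree and both be wrong about the membrane? The bottom plane may include internalized probe, and lipid composition affects Flipper-TR lifetime as well as tension. Those effects would matter for a biological interpretation, but both programs receive them equally, and the decision is only whether one can replace the other.

Could a real disagreement stay hidden? A constant offset would cancel in edge minus interior, but the criterion for every bin would catch it. An error confined to the edge would likewise show in those bins. Opposite errors in different cells would vanish from a mean, but would widen the limits of agreement. A 20% compression of a 0.3 ns contrast would be 0.06 ns, twice the tolerance.

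Biexponential fits can trade amplitude against lifetime, especially in dim bins. Counts are stated to be adequate, though, and any remaining instability that separates the programs is exactly what this comparison should detect. If one reported the long component and the other a weighted mean, I would expect a conspicuous failure, so that offers no route to a false pass.

Are 40 cells enough? Each supplies one paired difference per bin, so correlation between neighbouring bins does not inflate the sample size. The standard error of each limit is about 0.27 times the standard deviation of the differences, or under 0.003 ns for a 0.01 ns spread. That is small against the tolerance, and requiring all 20 bins to pass makes the test stricter. Four sessions also expose the programs to day-to-day variation, and the intended use matches the conditions tested.

I find nothing that would undermine the decision. The plan should go ahead as written, and a pass would justify routine use of the open-source package for these profiles.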